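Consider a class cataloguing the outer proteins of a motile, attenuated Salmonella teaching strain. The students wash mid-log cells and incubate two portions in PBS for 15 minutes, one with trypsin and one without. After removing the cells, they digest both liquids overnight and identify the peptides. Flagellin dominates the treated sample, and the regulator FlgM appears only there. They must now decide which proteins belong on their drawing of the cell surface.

Most people would first subtract the control list, assuming that secretion contributes equally to both tubes. Yet trypsin can change what is released or recovered, so soluble exported FlgM may be missing from even a fully digested control.

Instead, classify proteins as anchored, secreted or cytoplasmic before comparing tubes. Check whether FlgM tracks ribosomal proteins and elongation factor Tu, which signal lysis. Report it as showing protease-dependent recovery, and leave it off the drawing. Evidence on the cause is thin; immunoblotting pellets and supernatants can help follow release.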